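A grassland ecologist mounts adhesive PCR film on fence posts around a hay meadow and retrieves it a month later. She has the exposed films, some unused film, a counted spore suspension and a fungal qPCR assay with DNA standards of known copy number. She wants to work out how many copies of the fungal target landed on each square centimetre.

Suppose a piece catches N target copies. Extraction delivers a fraction r into elution volume V, and volume v enters the reaction. The standards give Cq = m × log10(copies) + b, so the sample obeys:

Cq = m × log10(rNv/V) + b.

Rearranging gives rN = 10^((Cq − b)/m) × V/v.

The instrument therefore sees only the product rN. Soaking film in acetone or ethanol and extracting the evaporated residue can push r to effectively zero, which no calculation can repair.

To preserve r, lyse the spores where they landed. Fold a 3 × 1 cm piece loosely, bead-beat it in a PowerSoil Pro tube with 800 µL of lysis buffer, and complete the kit. This requires an adhesive that stays intact, such as Microseal 'B'.

Now extract equal spore aliquots, one dried onto film and one pipetted directly. Dividing film copies by direct copies cancels N and leaves relative recovery, which should be near one. Validation is limited, so measure this ratio yourself. Finally, divide each field total by 3 cm² and report recoverable copies per square centimetre.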